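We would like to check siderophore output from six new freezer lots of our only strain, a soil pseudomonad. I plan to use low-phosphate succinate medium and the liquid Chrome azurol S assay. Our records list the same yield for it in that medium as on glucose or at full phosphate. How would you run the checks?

Low-phosphate succinate medium misleads when a strain produces better on another carbon source or with more phosphate, which is why unfamiliar isolates get parallel cultures. Your records show that your only strain loses nothing in it, so extra media would add only work.

Inoculate washed cells from each lot at equal density, without added iron, and harvest together. Add reagent, read at 630 nm once stable, and convert (blank − sample)/blank within the linear range of desferrioxamine B standards in matching medium, correcting for any dilution. Go ahead with your usual medium.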